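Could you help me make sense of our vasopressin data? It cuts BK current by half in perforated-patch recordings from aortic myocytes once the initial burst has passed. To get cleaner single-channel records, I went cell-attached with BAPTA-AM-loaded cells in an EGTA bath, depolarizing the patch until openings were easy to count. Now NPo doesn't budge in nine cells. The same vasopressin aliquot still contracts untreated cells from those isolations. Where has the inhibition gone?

You have most likely buffered it away. Vasopressin's V1a receptor raises calcium and diacylglycerol, and the sustained inhibition may well need calcium-dependent PKC or phospholipase A2. Alternatively, your perforated-patch current may fall because stores empty and calcium sparks stop driving BK. BAPTA plus an EGTA bath would remove either mechanism, leaving openings driven mainly by voltage. The contraction shows that the peptide and receptors work, but only in cells with calcium intact.

The quickest test is to return to perforated patch at your original voltage and compare untreated cells with BAPTA-loaded cells in EGTA from the same isolation.

- If buffering abolishes the inhibition, calcium is the missing ingredient. Repeat the cell-attached recordings without BAPTA-AM, in 1.8 mM calcium, and measure NPo for two to three minutes after the burst has passed. If openings are sparse or the burst obscures the response, hold calcium high with 1 µM ionomycin in that bath and add vasopressin once NPo plateaus. This provides activity to inhibit and should preserve calcium-dependent enzyme signaling, though it may hide an effect on sparks. Run ionomycin-plus-vehicle controls for rundown, and check by imaging that vasopressin raises calcium no further.
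- If inhibition survives, your patch may be too depolarized. A shift in activation has little effect near maximal open probability, and strong depolarization makes openings less dependent on sparks. Use the least depolarization that gives countable events, and test two or three voltages.
- If it is still missing at modest voltages, signaling may be local. Bath vasopressin cannot reach receptors under the pipette, so backfill it behind a drug-free tip, allowing a baseline before it arrives.

In normal saline, vasopressin can also depolarize the cell and thus the patch, masking inhibition. Check unitary amplitude before and after, and adjust the command to keep it constant. Lifting the cell off the glass helps the seal survive contraction.

To separate the two calcium mechanisms, stay in perforated patch and pretreat with a PKC inhibitor, such as 1 µM bisindolylmaleimide I, or with 20 µM AACOCF3 for phospholipase A2. In other cells, empty the stores beforehand with 1 µM thapsigargin. If that mimics the inhibition and leaves vasopressin nothing more to do, loss of store-driven activity is the better explanation. Run both, because PKC can itself suppress sparks and emptying stores may deprive these enzymes of calcium. If sparks are the target, spontaneous transient outward currents at -30 to -20 mV will be a better readout than single channels.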